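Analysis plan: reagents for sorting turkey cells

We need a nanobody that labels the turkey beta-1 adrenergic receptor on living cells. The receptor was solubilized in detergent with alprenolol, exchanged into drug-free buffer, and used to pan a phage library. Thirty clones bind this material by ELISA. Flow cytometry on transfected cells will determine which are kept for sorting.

No clone will be rejected on a drug-free stain alone. Nanobodies selected on apparently empty receptor can need a particular ligand to bind cells, often the one washed away during purification. Each clone will therefore be tested with vehicle, alprenolol itself, an agonist, and two dissimilar antagonists. Ligands will remain saturating, at about 100 times Kd or more, from preincubation through washing and acquisition. Fivefold signal over ligand-matched, receptor-negative cells in any condition will count as surface binding. Clones that require a drug will be retained, with that requirement noted for sorting.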